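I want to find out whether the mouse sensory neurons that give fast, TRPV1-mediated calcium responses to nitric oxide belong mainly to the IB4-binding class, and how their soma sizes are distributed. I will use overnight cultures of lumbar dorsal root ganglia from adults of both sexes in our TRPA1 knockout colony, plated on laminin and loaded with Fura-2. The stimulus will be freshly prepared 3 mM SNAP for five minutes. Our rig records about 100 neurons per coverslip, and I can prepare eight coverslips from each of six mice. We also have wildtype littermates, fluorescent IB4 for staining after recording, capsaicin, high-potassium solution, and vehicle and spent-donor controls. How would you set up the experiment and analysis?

Removing TRPA1 eliminates one major route from nitric oxide to calcium entry, but it does not make every remaining response TRPV1-mediated. Five minutes of 3 mM SNAP could also raise calcium through intracellular stores or other thiol-sensitive channels. Vehicle and spent donor cover solvent and breakdown products, but cannot separate these real nitric oxide effects. Capsaicin sensitivity shows only that TRPV1 is present. The risk is that you describe a mixed population, and I would not trust onset speed alone to separate it.

Numbers are less worrying. With about 4,800 neurons, even a 3% response rate gives roughly 140 cells, enough for an overall IB4 proportion and size distribution, though not a convincing sex comparison. Overnight culture limits phenotypic drift, and applying IB4 afterward prevents it from affecting responses. TRPV1 and IB4 overlap only modestly in mice, so an IB4-negative majority could simply reflect where the channel is expressed, but your capsaicin data will supply that reference.

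I would add a TRPV1 antagonist, such as 1 µM AMG9810, before and during SNAP on two coverslips per mouse. Use four for SNAP alone and one each for vehicle and spent donor. Record baseline, stimulus, washout, capsaicin and high potassium, then stain with IB4, running wildtype littermates as a check on donor activity. Use the first knockout preparation to set an amplitude threshold and an onset window in which the antagonist suppresses responses, then fix both for the rest. Measure soma area from baseline images and score IB4 blind to response. Report the IB4-positive fraction and sizes of fast responders per mouse, alongside those of all viable and all capsaicin-sensitive neurons. Call the fast responses TRPV1-mediated only if the antagonist largely removes them.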